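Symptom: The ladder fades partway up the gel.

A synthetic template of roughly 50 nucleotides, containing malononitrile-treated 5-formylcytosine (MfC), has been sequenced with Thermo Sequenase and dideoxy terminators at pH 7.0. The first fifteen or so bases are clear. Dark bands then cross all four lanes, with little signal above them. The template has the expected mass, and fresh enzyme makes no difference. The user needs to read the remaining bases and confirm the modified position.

Likely cause: The polymerase is pausing after it places A opposite MfC. Topping up dATP seems sensible for a base known to read as T, but it drives more chains into the pause. G is also accepted at this pH and gives cleaner read-through.

Remedy:

1. Remake the mix with final concentrations of 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP. This is the essential change. Estimates from a related enzyme suggest that it roughly halves A insertion compared with an equal mix.
2. Assemble six 10 µL reactions, each with 3 pmol primer, 4 pmol template and 2 U enzyme.
3. Include one ordinary terminator in each of the first four: 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP.
4. Put 112.5 µM 3,7-dideaza-ddATP, which may have to be made to order, in the fifth. Maintain pH 7.0 so that this base is protonated and prefers MfC to T. The sixth gets no terminator.
5. Leave the tubes at 60 °C for two hours to accommodate slow insertion, then run them side by side.
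6. Accept a position as MfC only when lane five has a strong band beyond anything in lane six. Some ddGTP termination is expected there and does not prove that the base is C. If lane five also marks template T positions, use less analogue.

If the problem persists: Step the dATP:dGTP ratio down further, scaling each ordinary terminator with its own dNTP. Judge progress from stalled versus full-length material in lane six. New stops elsewhere can mean that dATP has become limiting. Mass spectrometry of the stalled strand can reveal which base went in.

Limits: A residual pause is possible. These conditions have only qualitative support from short synthetic templates and are unvalidated for PCR or genomic DNA. Repeat the titration after changing enzyme, pH or template length.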